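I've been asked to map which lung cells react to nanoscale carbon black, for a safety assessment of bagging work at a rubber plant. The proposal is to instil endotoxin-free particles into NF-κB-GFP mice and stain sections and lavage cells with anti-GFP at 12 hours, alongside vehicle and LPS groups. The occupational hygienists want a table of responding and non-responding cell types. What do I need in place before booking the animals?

An unstained cell may still be a responder. Reporter lungs can be blank 12 hours after carbon nanoparticles, with excellent LPS staining, although wild-type mice recruit neutrophils and induce type II cell chemokines. My table therefore needs qPCR on isolated populations.

I'll instil 20 µg in 50 µl of pyrogen-free water, with water alone as vehicle. I'll harvest at 12 hours and also collect macrophages at 3 and 6 hours. Any "non-responding" entry needs a positive control, and 0.1 µg of instilled LPS provides that for macrophages.

For type II cells, I'll lavage, perfuse, and inflate with 1.5 ml dispase and 300 µl of 1% low-melting agarose. After 45 minutes at room temperature, I'll mince and filter through 100, 20 and 10 µm meshes. Leukocytes come out on anti-CD45 and anti-CD16/32 dishes over 30 minutes at 37 °C, and fibroblasts by 25 minutes of adherence. I'll keep the unattached cells and confirm purity by pro-surfactant protein C staining.

Lavage macrophages get two hours of adherence and two rinses. This matters because Tnf and Il1b can rise in total lavage without rising in purified macrophages.

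In each population I'll measure Cxcl1, Cxcl5, Tnf and Il1b. ΔCt is target Ct minus the mean Ct of Actb and Hprt. ΔΔCt is exposed minus vehicle ΔCt for that population, and fold induction is 2^(−ΔΔCt). I'll describe a rise as a response, since calling it NF-κB activation would take direct evidence in those cells.

Every stained mouse, controls included, also gets a lavage neutrophil count and spare-lobe Cxcl1 and Cxcl5. If LPS doesn't stain, I'll troubleshoot the stain. If nothing rises, I'll revisit delivery, dose and timing. If carbon stains above vehicle, images will accompany the qPCR. If inflammation rises without staining, or I can't check, I'll fill in the table from the isolated populations.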